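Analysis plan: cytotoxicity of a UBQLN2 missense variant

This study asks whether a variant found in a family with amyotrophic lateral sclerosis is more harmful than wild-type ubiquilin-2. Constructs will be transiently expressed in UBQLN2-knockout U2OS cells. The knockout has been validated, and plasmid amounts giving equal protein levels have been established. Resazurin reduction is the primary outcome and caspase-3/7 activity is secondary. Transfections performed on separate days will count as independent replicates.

The conventional analysis would contrast variant with wild type directly. That could miss a difference, because remaining ubiquilin paralogs may make added wild type toxic too.

As this possibility is unestablished here, we will measure UBQLN1 and UBQLN4, then test vector, wild type and variant with and without tolerated knockdown of those abundantly expressed. Outcomes will be divided by the siRNA-matched vector value. The primary test is the construct-by-siRNA interaction. We will consider toxic gain of function supported if depletion restores wild-type viability to baseline while the variant remains harmful.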